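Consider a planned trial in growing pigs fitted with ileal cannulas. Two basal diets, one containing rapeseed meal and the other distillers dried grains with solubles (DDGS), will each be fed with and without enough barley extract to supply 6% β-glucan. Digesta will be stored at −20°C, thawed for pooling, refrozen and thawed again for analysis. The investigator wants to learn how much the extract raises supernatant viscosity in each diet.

Measure each thawed supernatant twice, once unheated and once after heating, and give the controls identical treatment. In digesta handled this way, the unheated extract samples read the same as their controls or only a little higher. Once both have been heated, the extract samples are several times to nearly a hundred times as viscous. Stopping at the first reading therefore invites an unjustified verdict of no effect.

The procedure is as follows.

1. At collection, split a few extract and control samples. Take one portion through steps 2 to 4 immediately, and the other after the usual storage and thawing.
2. Centrifuge the digesta at 12,000 × g for 10 minutes and collect the supernatant.
3. Read its viscosity at 20°C and 129 s⁻¹.
4. Heat it at 80°C for 10 minutes, cool it to 20°C and read it again.
5. Compare heated treatment with heated control within each basal diet, and tabulate the unheated values too.

Matching the comparison matters. Heat roughly doubles control viscosity, so dividing by an unheated control would inflate the ratio about twofold. Expect the heated difference to be around ten times larger with DDGS than with rapeseed meal, a contrast that averaging across basal diets would obscure.

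Freezing may make β-glucan insoluble until heat dissolves it again, but heat might instead produce thickness that the fresh material never had. Which reading lies closer to conditions in the pig remains unsettled. The extract is also only about one quarter β-glucan, and its starch and other polysaccharides may contribute.

Attribute the response to the barley extract, publish both readings, and let a stored value represent fresh digesta only where the split samples show that it matches the fresh, unheated value.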